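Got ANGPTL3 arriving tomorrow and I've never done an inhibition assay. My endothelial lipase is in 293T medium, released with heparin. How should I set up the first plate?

Run an ANGPTL3 dose response against a fixed amount of EL, keeping heparin as low as possible, ideally below 0.01 U/ml, because it protects EL from inhibition. If you have producing cells, collect a batch overnight in serum-free medium without heparin, accepting a lower yield. Today, assay twofold dilutions of your existing medium and choose the most dilute that gives a linear rate around five times background.

For a black 96-well plate, I'd mix 40 µl of EL with 10 µl of ANGPTL3, using seven threefold dilutions from about 30 µg/ml in that mixture. Run duplicates, with both harvests side by side if available. Include EL with ANGPTL3's buffer alone, mock medium with and without the top dose, and EL kept on ice until reading. Match buffer and heparin within each series. Orlistat at about 10 µM makes a useful positive control for inhibition.

Seal and incubate for 30 minutes at 37°C, since inhibition is much weaker in the cold. Add 50 µl of a fluorescent phospholipase A1 substrate such as PED-A1, prepared according to the supplier's instructions, and read every minute for 30 minutes at room temperature. Take the early linear slopes, subtract mock, and express each as a percentage of that harvest's warmed buffer control. EL loses activity by itself at 37°C, and the iced sample shows how much. Heparin at around 1 U/ml can speed that loss, so a heparin mismatch can look like inhibition.

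If inhibition is weak, suspect heparin first. Inhibition of only the heparin-free batch points that way, and adding heparin back before the incubation confirms it. If neither batch responds, try a 60-minute incubation and more ANGPTL3, and check that you have full-length protein or the N-terminal region, since the fibrinogen-like domain alone won't inhibit. You don't need ANGPTL8 for EL.

When the ANGPTL3 arrives, freeze single-use aliquots at -80°C in low-binding tubes. Do the same with your EL so that the next plate uses the same batch.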